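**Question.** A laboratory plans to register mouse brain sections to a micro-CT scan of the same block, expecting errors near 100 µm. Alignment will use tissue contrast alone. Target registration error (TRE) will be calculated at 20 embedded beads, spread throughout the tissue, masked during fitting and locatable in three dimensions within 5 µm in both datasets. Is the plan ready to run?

**Model answer.** Patchy coverage would be the usual objection, but the targets span the tissue. A subtler issue is that a total is being attributed to one process, which inflates that process whenever another contributes substantially. Sludge tests, for instance, overstate biodegradation by counting all carbon lost from solution, some of which probably just sticks to surfaces.

In TRE, the second contributor is uncertainty about where the targets are. An expert judging anatomy can err several times more than the algorithm, and so consistently that a simulated stack with known transforms is needed to show it. These beads, however, are independent fiducials, located about twenty times more finely than the expected error. The plan is ready: calculate TRE and report it as registration error.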